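Bacterial geneticists expect a reporter enzyme's activity to follow its promoter. Oxidants can break that link: β-galactosidase reads too low, by a different amount for each agent, probably because the enzyme or its synthesis suffers.

In yeast, mating pheromone errs the other way. It can raise fluorescent reporter protein per cell even from promoters that it doesn't regulate, so repression may go unseen. Each treatment shifts the scale on which its effect is read.

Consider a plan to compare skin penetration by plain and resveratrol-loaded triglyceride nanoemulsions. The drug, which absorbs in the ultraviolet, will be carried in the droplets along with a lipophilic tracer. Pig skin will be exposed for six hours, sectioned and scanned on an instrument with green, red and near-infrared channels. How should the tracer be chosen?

The variable under test shares close quarters with the reporter, and so may change the signal per droplet. Resveratrol takes the place of oxidant or pheromone, though any interference would be physical or chemical. A dimmed tracer would imply falsely poor penetration.

Wavelength alone cannot guide the choice. In perfluorocarbon/olive oil droplets, curcumin dims the spectrally remote DiD but hardly touches its homologue DiR, a difference still unexplained. Whether resveratrol does likewise must be measured. Make otherwise identical loaded and plain emulsions with each candidate, including DiR. Read them at fixed gain, from neat to 1:16, and subtract blanks. Select a tracer whose loaded-to-plain ratio stays at 1 within the variation between independent batches.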